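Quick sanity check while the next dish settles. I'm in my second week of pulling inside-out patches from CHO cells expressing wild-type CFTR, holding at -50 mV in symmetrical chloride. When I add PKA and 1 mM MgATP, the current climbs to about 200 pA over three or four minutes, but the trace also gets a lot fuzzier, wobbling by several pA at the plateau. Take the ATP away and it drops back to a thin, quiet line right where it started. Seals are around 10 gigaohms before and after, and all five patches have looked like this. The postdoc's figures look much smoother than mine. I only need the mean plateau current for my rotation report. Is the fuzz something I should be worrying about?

No, that fuzz is the normal sound of CFTR gating. At roughly 0.4 pA per channel, 200 pA means about 500 channels are open at once, and their random opening and closing should give fluctuations of around 6 or 7 pA RMS. The quiet baseline without ATP and your stable seals show that the patches are healthy. The postdoc's figures are probably filtered more heavily or show larger currents.

For your report:

1. Average 30 to 60 seconds of steady plateau in each patch.
2. Subtract that patch's ATP-free baseline.
3. Report the mean and SD across the five patches, expecting some spread because channel numbers differ.

For a smoother figure, low-pass filter a copy at 10 to 20 Hz and say so in the legend. The mean won't change.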